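Dear student,

Whatever we attach to a molecule may change how it interacts. In the parasite Toxoplasma, a kinase fused to a fluorescent protein and an inducible destruction tag can support gliding poorly before destruction is even triggered, probably because of the bulk. The kinase then looks dispensable. Behavior established without an attachment has to be checked again with it.

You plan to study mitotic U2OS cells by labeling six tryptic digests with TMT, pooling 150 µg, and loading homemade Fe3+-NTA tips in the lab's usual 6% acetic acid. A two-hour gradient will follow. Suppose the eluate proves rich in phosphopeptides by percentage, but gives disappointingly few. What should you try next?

Your peptides correspond to the kinase, TMT to its fusion, and retention on iron to gliding. You might blame scant phosphorylation when the measuring aid is responsible. Labeled phosphopeptides are known to slip through Fe3+-NTA and TiO2 in buffers that suit unlabeled ones, and a pure eluate says nothing about what escaped.

The parasite can be given a smaller tag, but you need yours, so change the loading. Keep the flow-through and washes, dry and desalt them, and re-enrich in aqueous 0.5% acetic acid, near pH 3. A substantial second harvest would confirm the loss. Load future pools that way, and measure recovery with TMT-labeled standards added before and after enrichment.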